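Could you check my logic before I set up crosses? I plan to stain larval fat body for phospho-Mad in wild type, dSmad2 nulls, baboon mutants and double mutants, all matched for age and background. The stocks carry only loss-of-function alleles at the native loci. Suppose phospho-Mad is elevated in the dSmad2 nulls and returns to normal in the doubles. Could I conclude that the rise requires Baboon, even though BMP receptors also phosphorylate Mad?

Yes. Interpretation gets harder when activated Baboon is overexpressed in the wing pouch, where it suppresses the phospho-Mad that BMP normally supplies. Your animals carry no overexpressed receptor, so ordinary epistasis applies. Dissect and stain all four genotypes together, image them at fixed settings, and compare nuclear intensity using each larva as a replicate. The baboon single mutant shows whether losing the receptor shifts the baseline. If the elevation disappears in the doubles, report that the rise caused by losing dSmad2 requires Baboon.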